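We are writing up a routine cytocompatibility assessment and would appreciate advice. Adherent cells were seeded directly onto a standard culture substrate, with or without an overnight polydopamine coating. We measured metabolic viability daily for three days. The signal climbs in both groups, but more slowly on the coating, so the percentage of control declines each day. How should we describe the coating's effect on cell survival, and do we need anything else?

Percentage of control is not a survival rate, since it also falls when living cells multiply more slowly. That is a likely explanation here. On an already favorable substrate, polydopamine alone tends to improve attachment but restrain division in the cells touching it. The signal typically starts higher and slips below the control over 24–72 hours.

Repeat the series at low density, adding a reading within the first 12 hours and cell-free coated blanks. Above all, derive cell numbers from DNA at each time and divide the blank-corrected signal by them. Equal activity per cell would show that the gap comes from population size. While growth is exponential, compute doubling time as elapsed time × ln 2 / ln(final count / initial count), and support it with EdU or Ki67. Assess survival directly with a live/dead stain.

Other groups have reported varying outcomes, so confirm this in your system before claiming it. If the checks agree, write that the coating slows proliferation while preserving activity per cell, with no detected increase in death.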